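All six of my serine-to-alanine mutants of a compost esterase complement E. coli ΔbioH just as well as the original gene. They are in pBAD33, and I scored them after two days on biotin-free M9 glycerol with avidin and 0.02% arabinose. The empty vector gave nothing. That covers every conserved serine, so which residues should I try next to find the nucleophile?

Results like these can arise when induction makes so much of a crippled enzyme that its leftover activity covers the cell's tiny biotin requirement. Even the catalytic serine mutant may then grow, so your nucleophile could well be among those six.

Before making anything new, streak the same strains on the same medium minus arabinose. Provided the wild type still complements and the vector stays blank, take your scores from that plate. A mutant that grows only with arabinose is your leading nucleophile candidate, to be confirmed with purified, properly folded protein.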